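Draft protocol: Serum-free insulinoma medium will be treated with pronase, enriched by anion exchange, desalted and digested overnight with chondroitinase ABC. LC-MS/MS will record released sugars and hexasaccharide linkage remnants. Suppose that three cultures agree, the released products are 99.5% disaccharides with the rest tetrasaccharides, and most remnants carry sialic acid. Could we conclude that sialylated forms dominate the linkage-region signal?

Comments: Contamination by bovine glycopeptides, the first thing most reviewers would query, is answered by the serum-free medium.

The draft does expose an enzyme to a partly purified sample, and leftover substances can distort such assays. Acidic culture fluid, for example, can erase a bacterial sensor's fluorescence peaks, though nobody knows how. Here the danger would be enough nucleic acid to stall chondroitinase, leaving mostly octasaccharides outside the search.

A stalled digest would also leave longer free fragments. Tetrasaccharides below about 1%, with nothing larger, indicate nearly complete digestion, so the supposed result would support the conclusion without added cleanup.

1. Enrich and digest as drafted.
2. Verify the hexasaccharide assignments from their fragment spectra.
3. Sum intensities across charge states and adducts, and report the sialylated share.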